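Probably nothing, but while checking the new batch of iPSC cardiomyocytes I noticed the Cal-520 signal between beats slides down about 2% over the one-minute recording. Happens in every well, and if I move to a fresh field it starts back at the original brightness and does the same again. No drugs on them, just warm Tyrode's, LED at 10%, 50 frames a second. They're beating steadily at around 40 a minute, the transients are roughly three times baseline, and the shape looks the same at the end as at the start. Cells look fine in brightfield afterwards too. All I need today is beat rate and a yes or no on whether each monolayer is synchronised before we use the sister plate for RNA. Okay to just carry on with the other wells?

Yes, carry on. A 2% decline that resets in a fresh field is mild photobleaching, and with steady beating and unchanged transients at three times baseline, it won't affect beat rate or your call on synchrony. Keep the same settings.

For synchrony, overlay traces from a few widely spaced regions in the same recording and check that they rise together on every beat. Keep the plate at the same temperature through to the last well, since cooling slows the rate.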